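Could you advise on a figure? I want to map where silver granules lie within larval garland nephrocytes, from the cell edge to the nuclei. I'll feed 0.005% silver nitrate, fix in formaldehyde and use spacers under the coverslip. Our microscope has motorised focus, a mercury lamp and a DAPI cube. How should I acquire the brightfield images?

Your map will contain only the objects that stand out from the background. If their colour depends on previous illumination, it can end up showing where contrast was good, rather than where material lay. Here, faint granules could drop out, leaving regions that you would wrongly call silver-free.

Silver inclusions in these fixed cells can be just yellowish. UV makes them permanently brown, probably through reduction to metal, so use it as a development step for every cell.

Warm up the lamp and focus in brightfield, with the whole cluster inside the area that the UV will reach. Expose through the DAPI cube for a timed 10 seconds, having checked on a spare that longer adds no darkening. Then return to brightfield and collect several focal planes. Give every cluster the same exposure, with the same objective, attenuation and diaphragm setting, and don't let exposed areas overlap.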